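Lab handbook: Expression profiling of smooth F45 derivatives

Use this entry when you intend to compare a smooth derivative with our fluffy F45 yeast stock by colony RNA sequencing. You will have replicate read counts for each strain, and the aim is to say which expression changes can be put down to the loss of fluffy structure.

1. Grow cis3Δ and flo11Δ beside the parent and derivative. Both deletions are smooth, but flo11Δ alters expression far more, so using it alone exaggerates what smoothness does.
2. Outside F45 or four-day growth on YPD with 2% glucose, first confirm that cis3Δ is smooth and retains most FLO11 expression, as the contrast may not carry over.
3. Compare fold changes against the parent among the derivative's strongest responders, because overall correlations can hide size differences.
4. Estimate the effect of visible smoothness from cis3Δ, which loses the structure with little expression change.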